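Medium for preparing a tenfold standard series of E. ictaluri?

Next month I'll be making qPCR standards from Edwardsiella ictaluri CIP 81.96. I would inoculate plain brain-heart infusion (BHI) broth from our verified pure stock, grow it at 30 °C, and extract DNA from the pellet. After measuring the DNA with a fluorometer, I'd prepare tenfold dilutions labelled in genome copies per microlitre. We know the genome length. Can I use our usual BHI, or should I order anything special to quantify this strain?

The detail that matters is your unit, which is genome copies calculated from DNA mass. No value on your standard curve will come from a colony count.

People do need a supplement when they count CIP 81.96 on plates. It grows in patches on plain BHI agar, and bovine liver catalase added to the agar at 100 U/mL restores colonies that can be counted. Had you wanted standards labelled in colony-forming units, that would have applied to you. Your culture only has to supply DNA, however, and plain BHI broth is suitable for growing this strain.

Measure the extract with a dye specific for double-stranded DNA, then use the usual conversion:

Copies/µL = (DNA in ng/µL × 6.022 × 10²³) ÷ (genome length in base pairs × 660 × 10⁹).

Make the tenfold series in low-binding tubes, mixing well and changing tips at each step. There is nothing special to order, so grow the culture in the BHI you already have.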